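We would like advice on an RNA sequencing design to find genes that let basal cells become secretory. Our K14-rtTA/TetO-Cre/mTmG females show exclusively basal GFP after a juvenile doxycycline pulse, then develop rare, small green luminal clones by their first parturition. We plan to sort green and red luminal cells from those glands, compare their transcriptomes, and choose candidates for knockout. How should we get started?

Establish what you would be sorting before you pay for libraries. This driver can mark luminal cells during pregnancy without doxycycline, despite clean virgin labeling, so your comparison would probably profile leak. Collect never-induced females carrying all three transgenes at first parturition, because this thinly documented background needs measuring locally. Score luminal clones per amount of epithelium in each mouse, and subtract the control mean from the induced mean. Without an excess, shelve the screen. With one, confirm conversion by testing for dilution of near-complete luminal labeling, and remember that your sort will still include background cells.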